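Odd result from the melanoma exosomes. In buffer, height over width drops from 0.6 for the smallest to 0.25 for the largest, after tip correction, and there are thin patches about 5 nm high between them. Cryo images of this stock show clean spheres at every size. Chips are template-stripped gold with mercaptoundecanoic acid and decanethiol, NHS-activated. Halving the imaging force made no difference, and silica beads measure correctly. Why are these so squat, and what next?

The chip is most likely pulling them flat, probably through hydrophobic decanethiol contact plus direct amide anchoring. Larger vesicles spread more readily, and the 5 nm patches are probably burst ones. Your controls argue against native shape, imaging force and calibration.

- Try polylysine/glutaraldehyde on mica, which can keep exosomes taller despite its charge. Apply 0.01% poly-L-lysine, 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes each with PBS rinses. Expect some flattening still.
- On gold, try replacing decanethiol with hydroxyl-terminated oligo(ethylene glycol) thiol containing 1 to 10% of its carboxyl counterpart. Adsorb for about 15 minutes, quench with ethanolamine, and keep wet in isotonic buffer.
- If they still spread, tether through anti-CD63 or anti-CD81 on PEG, accepting some subpopulation bias.

The best surface can vary, so run old and new side by side, looking for taller domes, fewer patches and sizes matching cryo. For existing data, convert each vesicle's area (cap plus base) to an equivalent sphere diameter, but no area or volume correction recovers vesicles that burst or never bound.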